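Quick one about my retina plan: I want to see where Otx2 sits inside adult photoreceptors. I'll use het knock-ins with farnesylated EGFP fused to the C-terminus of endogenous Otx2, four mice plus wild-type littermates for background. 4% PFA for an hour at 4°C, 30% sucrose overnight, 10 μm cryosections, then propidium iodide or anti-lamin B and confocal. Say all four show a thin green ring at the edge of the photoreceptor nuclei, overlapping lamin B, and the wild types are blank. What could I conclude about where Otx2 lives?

The obvious reading is that Otx2 sits at the nuclear periphery, near the lamina. Blank wild types would rule out autofluorescence, and four matching mice would show that the pattern is reproducible.

What worries me is the farnesyl group. Plain EGFP is often a harmless passenger, but farnesylation adds a membrane anchor. Combine that with Otx2's nuclear localisation signal and you have much the same targeting system that takes lamin B to the inner nuclear membrane. You could get that thin ring wherever native Otx2 normally sits, and the untagged copy in your hets is invisible. Otx2 might really be peripheral in rods, since mouse rods keep their euchromatin in an outer shell, but your images couldn't separate that from tethering.

So you could conclude only that the fusion protein is at the nuclear envelope. To locate native Otx2, stain your wild-type sections with a validated Otx2 antibody alongside lamin B and a DNA stain, or use a knock-in without the farnesylation motif.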